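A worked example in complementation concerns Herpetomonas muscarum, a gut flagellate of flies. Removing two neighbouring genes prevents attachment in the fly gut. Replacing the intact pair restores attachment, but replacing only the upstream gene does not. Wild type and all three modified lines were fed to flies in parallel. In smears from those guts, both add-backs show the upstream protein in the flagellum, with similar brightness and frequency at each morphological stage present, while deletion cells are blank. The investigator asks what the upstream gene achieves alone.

Conclude that the upstream gene alone is insufficient for attachment in this deletion background. This is the ordinary reading of a failed complementation, and both of its requirements are met. The intact pair rescues, so the defect can be repaired by restoring the deleted region. The single gene supplies its protein properly, so poor expression does not explain the failure.

More caution is needed when the only evidence of expression is protein in culture or transcript in the insect. Trypanosomatids control their genes largely after transcription, and a construct that behaves well in a flask can leave gut-dwelling cells without detectable protein. Failure to rescue then leaves sufficiency undecided.

In this example, however, the smears came from the guts in which attachment was scored. They show the protein in the right place, at the right stages and at levels matching a line that rescues. No further expression check is required. The investigator can report the result and move on to ask what else in the region is needed, starting with the downstream gene.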